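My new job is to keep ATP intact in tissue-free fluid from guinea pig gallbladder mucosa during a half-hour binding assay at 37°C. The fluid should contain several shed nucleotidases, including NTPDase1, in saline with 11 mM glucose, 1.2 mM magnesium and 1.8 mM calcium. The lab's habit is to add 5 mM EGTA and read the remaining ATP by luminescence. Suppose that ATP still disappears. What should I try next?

I'd be treating a collection of enzymes as though it had one cofactor requirement. Taking an ion away can disable one member, leave another working and even free a third from restraint. Watching only the starting material won't tell me which is happening.

Here EGTA takes calcium and largely spares magnesium. If magnesium supports the ATPase, adding more EGTA would waste samples, and I might wrongly decide that the loss is independent of metals.

The mixture released by mouse bladder lamina propria is a warning: in EGTA and magnesium it can destroy ATP faster, while ADP breakdown stops and ADP piles up. The mechanism is uncertain and results vary among labs, so I can only suspect it in gallbladder.

So next I'll map the two steps. I'll wash equal portions twice on 10 kDa filters into both ions, calcium alone, magnesium with EGTA, and EGTA with neither, adding EGTA plus 5 mM EDTA as the negative control. Each gets separate 2 µM etheno-ATP and etheno-ADP time courses by HPLC. If ATP survives only without both ions, I'll check whether the binding assay tolerates that buffer.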